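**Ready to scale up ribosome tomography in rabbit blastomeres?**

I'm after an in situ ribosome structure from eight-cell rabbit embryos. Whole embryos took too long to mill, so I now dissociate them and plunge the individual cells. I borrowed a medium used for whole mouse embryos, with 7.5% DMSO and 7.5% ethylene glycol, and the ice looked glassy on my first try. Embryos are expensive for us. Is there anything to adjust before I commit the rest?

I would spend a few embryos finding out how far you can drop the cryoprotectant. Succeeding first time tells you nothing about how far above the minimum you are. Overdosed cells have lovely ice, but their ribosomes stand out less from the solvent and align less accurately.

For scale, single cells from 6/8-cell mouse embryos freeze reliably with 2.33% of both additives, around a third of what you're using, while 1.75% isn't enough. Those cells are about 35 µm wide. Yours are bigger, so the mouse figure is unproven for them and you may well need more.

Run a descending series, say 7.5%, 5%, 3.5%, 2.33% and 1.75% of each, loading the cells stepwise. Leave room between them on the grid. Check several lamellae per dose, including ones through the cell interior, and go with the lowest dose that stays crystal-free across grids. When you judge contrast, use images of similar thickness and defocus, or those differences could fool you.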